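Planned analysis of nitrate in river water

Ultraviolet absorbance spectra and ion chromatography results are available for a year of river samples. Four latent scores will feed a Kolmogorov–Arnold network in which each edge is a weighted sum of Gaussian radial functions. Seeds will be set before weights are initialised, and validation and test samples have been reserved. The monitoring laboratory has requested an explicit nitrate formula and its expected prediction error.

The natural first choice is to train once per seed, select on validation samples and export the winner, and we will do exactly that. Repeated extraction within a seed becomes necessary when pykan approximates spline edges with elementary functions, a step whose outcome can change between identical runs. Our Gaussian edges already constitute the formula, so that step never occurs.

We will check the exported expression against the network for transcription errors, then deliver its coefficients, preprocessing, seed and test error, together with the spread across seeds.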